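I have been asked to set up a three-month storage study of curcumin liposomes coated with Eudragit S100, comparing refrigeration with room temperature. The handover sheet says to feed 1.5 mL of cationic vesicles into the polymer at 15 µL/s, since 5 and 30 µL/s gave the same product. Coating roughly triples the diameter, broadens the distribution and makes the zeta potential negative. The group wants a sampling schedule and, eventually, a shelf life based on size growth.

A tripled diameter is a lot to attribute to a polymer coat. I may be about to measure the shelf life of clumps.

Dividing volume by rate, even the quickest feed took 50 seconds. Vesicles that went in early would already be negative and probably captured the positive ones that followed. All three feeds could have suffered equally, with zeta potential looking fine throughout.

Before filling storage vials, I will measure the bare vesicles, then make triplicates at 15 µL/s, at 250 µL/s and with a single fast push. Each goes into excess S100 on ice, stirred at 1000 rpm for 30 minutes. I will keep whichever consistently gives the lowest size and polydispersity, and inspect it by electron microscopy. Support for fast addition is narrow, so if it gains nothing here, the existing rate stands. Lingering clusters would send me to faster stirring, more dilute vesicles, and polymer levels on either side of ours, one change at a time.

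Then I can define day zero and sample both temperatures weekly for a month, and monthly afterward.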